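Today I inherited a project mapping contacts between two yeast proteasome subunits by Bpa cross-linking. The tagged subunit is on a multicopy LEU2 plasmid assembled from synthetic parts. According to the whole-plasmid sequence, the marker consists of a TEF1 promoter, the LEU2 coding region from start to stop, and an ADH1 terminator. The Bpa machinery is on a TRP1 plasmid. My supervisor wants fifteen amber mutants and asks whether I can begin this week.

Seeing LEU2 in a Bpa experiment makes me ask how much native upstream DNA came with it. In pESC-LEU, that DNA includes a leucine tRNA gene beginning 463 nucleotides ahead of the start codon. It is reported to impair incorporation badly, which is why one cuts out its HpaI–SfoI segment before making mutants.

Our marker, though, takes only the coding region from the LEU2 locus. The sequence shows a TEF1 promoter in front of it, so the native upstream region and its tRNA gene were never included. This plasmid needs no repair, and I can tell my supervisor yes.

I will start with three single amber mutants, one at an established contact, and run the unmutated plasmid beside them. Full-length protein should depend on adding Bpa, which I will try at 0.5 mM. For cross-linking, I will deliver about 54 kJ per square meter at 365 nm over 15 minutes on ice. When the established contact gives a shift requiring both Bpa and light, I will make the other twelve.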